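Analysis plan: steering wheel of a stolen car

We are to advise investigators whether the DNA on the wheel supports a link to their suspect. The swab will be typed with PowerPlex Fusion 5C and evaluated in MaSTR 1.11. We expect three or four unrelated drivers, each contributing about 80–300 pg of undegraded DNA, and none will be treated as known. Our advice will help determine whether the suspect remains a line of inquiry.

The natural first move is to allow four contributors and quote the Simple likelihood ratio (LR), since it carries the "sub-source" label. If only three people left DNA, however, an uninvolved suspect would score somewhere from ten thousand or so to tens of billions. That person's Overall ("sub-sub-source") LR would sit below or close to 1. Our advice will therefore rest on Overall.

We will first run a known mixture at its true count and one higher, confirming that Overall separates donors from non-contributors on our system.

We will then analyse the wheel as three and as four, with other settings unchanged. A three-person run alone could mislead, because Overall wrongly excludes most minor or equal donors when the model is one person short. Paired runs show whether the answer depends on the count, though their value in real casework is unproven.

If Overall strongly supports contribution in both runs, we will advise that the DNA supports a link. If both fall well below 1, we will advise that it favours non-contribution. If they disagree, we will give both and state that the conclusion depends on the number of contributors.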